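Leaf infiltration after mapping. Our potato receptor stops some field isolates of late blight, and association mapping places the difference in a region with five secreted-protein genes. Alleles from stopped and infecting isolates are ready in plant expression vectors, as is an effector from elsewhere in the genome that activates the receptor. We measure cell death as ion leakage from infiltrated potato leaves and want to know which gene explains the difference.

Mapping detects only differences, so a shared effector stays invisible while its suppressor gets mapped.

1. In the first screen, infiltrate every allele with receptor plus effector, because suppression shows only when there is death to prevent.
2. Include receptor plus effector with neutral filler, at equal effector dose, as the death reference.
3. Also pair each allele with receptor alone, since ordinary recognition remains possible.
4. Include receptor-only and receptor-free patches to expose background effects.
5. Look for reduced leakage with only the infecting isolate's allele, which indicates suppression if backgrounds are unchanged.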